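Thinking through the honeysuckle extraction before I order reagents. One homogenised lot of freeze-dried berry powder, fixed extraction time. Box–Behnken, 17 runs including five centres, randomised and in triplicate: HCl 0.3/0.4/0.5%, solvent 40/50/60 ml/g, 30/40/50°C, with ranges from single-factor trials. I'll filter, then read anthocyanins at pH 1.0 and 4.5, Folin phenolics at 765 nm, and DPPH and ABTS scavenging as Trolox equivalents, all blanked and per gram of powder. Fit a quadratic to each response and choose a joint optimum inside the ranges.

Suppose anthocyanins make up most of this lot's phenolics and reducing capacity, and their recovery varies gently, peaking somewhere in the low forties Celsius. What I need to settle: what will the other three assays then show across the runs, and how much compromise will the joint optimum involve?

Folin, DPPH and ABTS all respond to reducing compounds, which here are mostly anthocyanins, so all four assays largely follow the same pool. Could a quadratic through three levels misplace the optimum? That would take a sharp peak or threshold between levels. Recovery varies gently and 30–50°C brackets its maximum, so a quadratic is adequate, and missing by a degree or two would cost very little.

Phenolics and both Trolox values should therefore rise and fall with anthocyanins across the runs, peaking in the low forties at similar acid and solvent settings. The joint optimum will involve very little compromise, leaving each response close to its own maximum.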